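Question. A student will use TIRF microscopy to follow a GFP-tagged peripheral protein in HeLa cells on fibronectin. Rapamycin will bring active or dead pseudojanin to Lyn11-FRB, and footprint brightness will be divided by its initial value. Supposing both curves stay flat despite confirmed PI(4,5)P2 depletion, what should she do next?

Model answer. Her control is inactive in only one respect. Its other properties may imitate the treatment and cancel the contrast. Thus a kinase inhibitor's "inactive" relative can, for unknown reasons, outdo the inhibitor at killing certain leukaemia cells.

Her dead-enzyme cells retain Lyn11-FRB, which can itself diminish membrane localization. Evidence is thin and comes from another cell line, but prior displacement would be erased by her division, and could make a lipid-dependent protein seem indifferent.

She should take confocal sections with and without anchor, at matched expression, and compare unnormalized membrane/(membrane + cytosol) intensity. She should also retest without anchor, expressing constitutively active 5-phosphatase IV for about 14 hours, with inactive enzyme and protein alone as comparisons.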